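Once an output has hit its ceiling, it stops telling you about the activity underneath.

Virologists use a reporter to ask whether inhibition by a defective genome carries over into fresh cells. Giving those cells extra replication proteins brightens the signal but can hide the inhibition, probably by relieving competition, or possibly by amplifying unequal inputs to one plateau.

Biochemists ask how strongly versions of the protein APC promote the tagging of another protein. With the kinases running flat out, so much is tagged anyway that the versions bunch together. In both cases, a gentler assay separates what a powerful one cannot.

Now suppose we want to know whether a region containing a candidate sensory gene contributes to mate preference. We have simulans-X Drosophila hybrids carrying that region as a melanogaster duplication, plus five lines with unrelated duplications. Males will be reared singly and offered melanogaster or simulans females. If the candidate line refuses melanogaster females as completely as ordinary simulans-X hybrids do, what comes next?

Notice that complete refusal is a ceiling too, and could survive a substantial drop in aversion. The melanogaster female is our surplus of replication proteins, our unrestrained kinase, though only the pattern is shared. She probably repels males in several redundant ways, and we might abandon a good candidate because it cannot override them all.

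So offer a less forbidding female, the F1 hybrid. Breed her by confining melanogaster virgins a few hours old with twice as many week-old simulans males. Assign half of every line to F1 females and half to simulans females. Because duplication carriers court far less than males without one, take the difference within each line, and ask whether the candidate favours F1 females while the other five favour simulans.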